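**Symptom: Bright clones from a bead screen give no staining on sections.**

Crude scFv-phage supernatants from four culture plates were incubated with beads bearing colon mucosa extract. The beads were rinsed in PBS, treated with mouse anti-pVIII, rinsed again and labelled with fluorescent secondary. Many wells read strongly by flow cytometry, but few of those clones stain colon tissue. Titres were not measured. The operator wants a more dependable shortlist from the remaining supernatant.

**Likely cause:** The screen may be rewarding phage yield. Nonspecifically attached phage persist through the first rinse and get labelled, so concentrated supernatants look positive.

**Diagnosis:** Dilute phage lacking scFv across your expected titres, for example 10^8 to 10^10/mL. Stain one series after rinsing and another with the free phage still present. Background that rises or scatters only in the rinsed series points to this cause. If possible, run a known binder too, to see whether it stays distinguishable.

**Remedy:** If the unrinsed series is flatter and steadier, omit the wash before anti-pVIII. Free phage are thought to tie up spare antibody that would otherwise label stuck phage, while sparing enough to detect real binding.

1. Use 300 nm carboxyl magnetic beads with covalently coupled extract, checked with antibodies to known mucosal proteins.
2. Give each 40 µL portion of beads, holding about 200 ng of protein, 100 µL of supernatant. Leave overnight at 4°C.
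3. **Do not spin, rinse or replace the buffer.** Bring the mixture to 1 µg/mL mouse anti-pVIII and shake for an hour at room temperature.
4. Pellet at 8,000 × g for 10 minutes, adapting this to your beads and plates. Discard the supernatant and give one PBS wash.
5. Label with fluorescent anti-mouse secondary at around 4 µg/mL. Collect 10,000 events and take their geometric mean.
6. Divide by the average of the scFv-free dilution series. Use a ratio of at least two as an arbitrary working cutoff.
7. Titre and sequence the passing clones, then return to sections.

**Cautions:** Do not boost dim signals with extra anti-pVIII without repeating the diagnosis, because the benefit could disappear. This fix has support from a single system, and its mechanism is unconfirmed. Let your controls decide whether detergent or blocker washes do as well, and whether it holds for different beads or titres. Antigen abundance, yield and display still influence brightness, so expect a fair share of hits to fail on tissue and some rejected clones to stain faintly.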